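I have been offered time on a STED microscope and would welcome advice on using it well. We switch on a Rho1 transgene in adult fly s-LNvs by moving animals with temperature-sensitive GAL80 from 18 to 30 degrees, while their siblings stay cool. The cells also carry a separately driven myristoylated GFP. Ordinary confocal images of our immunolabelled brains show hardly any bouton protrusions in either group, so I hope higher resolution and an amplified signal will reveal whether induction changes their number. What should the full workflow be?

Change the preparation before changing microscopes. In life, s-LNv boutons have many fine filopodia, and fixation eliminates them while sparing the general architecture, probably because such narrow membrane tubes are poorly stabilised. Neither STED nor amplification can reveal something that is gone, and you should not count on stronger or quicker fixation either. You need fresh, unfixed brains.

1. Repair the controls. Temperature may alter remodelling independently of Rho1, so put flies lacking that transgene through the identical shift. Myristoylated GFP may also have an effect, so give everyone the same reporter and copy number.
2. Run a pilot with repeated stacks of living terminals. Note the onset of beading, swelling or lasting count changes, and set your time limit earlier.
3. Schedule groups in alternation within one narrow circadian interval. Incubators with offset lighting will give you more sessions per day.
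4. Remove a single brain in physiological saline without tugging its dorsal region. It should never meet fixative, detergent or mounting medium.
5. Attach it to poly-lysine-treated glass in saline, with the back of the brain towards the objective. Raise any coverslip on spacers.
6. Capture GFP immediately on your confocal, using high-aperture water immersion, little laser power and rapid stacks. Log the time since dissection. About 15 minutes to completion is a working target rather than a validated cutoff.
7. Tally branches, boutons and filopodia separately, blind or by software. Express filopodia per bouton and per terminal, with each brain contributing one replicate.
8. Test whether counts vary with delay or brightness. Recheck important arbor changes using a cytosolic label, which may render filopodia poorly.

If you still want STED, first follow individual terminals through your candidate fixative in every group, and calculate retention = fixed count / live count. Some fixative might work, but that needs demonstrating. Your existing images remain useful for arbor spread. When reporting, acknowledge that explants may differ from brains in intact flies.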